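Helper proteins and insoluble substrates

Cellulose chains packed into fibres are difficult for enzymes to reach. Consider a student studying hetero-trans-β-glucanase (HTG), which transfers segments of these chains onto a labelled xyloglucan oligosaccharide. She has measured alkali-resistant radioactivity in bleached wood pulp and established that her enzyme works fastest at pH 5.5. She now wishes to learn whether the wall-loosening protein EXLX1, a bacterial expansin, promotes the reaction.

Most experimenters would begin by adding expansin to the optimised assay. However, the pH of greatest activity need not be the pH of greatest enhancement. EXLX1 tends to assist HTG most around 4.5, moderately at 6–6.8 and scarcely at all at 5.5. An optimised assay can thus produce a misleading negative.

A sound design crosses the two factors from the outset. The student selects values on either side of the optimum that retain measurable activity and include the physiological pH. Here, 4.5, 5.5, 6.0 and 6.8 are suitable. Each receives at least three reactions with expansin and three with matched buffer. She verifies pH in mock mixtures and chooses an incubation over which all reactions remain linear.

After correction for inactivated-enzyme blanks, enhancement at each pH is expressed in two ways:

Relative enhancement = rate with expansin ÷ rate without

Absolute enhancement = rate with expansin − rate without

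The second guards against impressive ratios arising from feeble baselines. Evidence for this behaviour is narrow and does not establish synergy in living walls. Each new protein pair needs its own profile.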